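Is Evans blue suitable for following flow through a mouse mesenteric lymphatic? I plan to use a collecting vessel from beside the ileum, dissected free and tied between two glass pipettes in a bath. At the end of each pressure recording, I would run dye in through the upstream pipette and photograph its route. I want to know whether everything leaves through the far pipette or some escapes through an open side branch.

Yes, Evans blue is a good choice for this.

It causes trouble when it is injected into the intestinal wall of a living mouse to identify the node serving that spot. The color then spreads across too much bowel, and too many vessels and nodes, for a clean assignment. Qualitative observations favor AMI Chinese calligraphy ink for that job, because it stays local while draining.

Your vessel is tied between pipettes and has a single inlet that you control. There is no gut wall for the dye to spread through and no neighboring drainage route to confuse with yours. A soluble dye that passes easily through a small opening is just what you want.

Dissolve the dye in your usual perfusion buffer and introduce it after the recording, in the direction the valves allow. Hold your normal working pressure and watch under the microscope. An intact vessel carries a blue column to the outlet, while an open branch releases a plume into the bath. Use Evans blue as planned, and score any vessel with a plume as leaking.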